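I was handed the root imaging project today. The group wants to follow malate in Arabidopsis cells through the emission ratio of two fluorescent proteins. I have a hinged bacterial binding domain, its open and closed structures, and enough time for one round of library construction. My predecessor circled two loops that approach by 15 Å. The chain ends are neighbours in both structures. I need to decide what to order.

The circled loops tempt me, but their movement only helps if the domain still folds and closes with two barrels inserted. I also should not dismiss the ends. Transfer depends on the orientation factor κ², which ranges from 0 to 4, so tightly tethered fluorophores might respond just by turning.

I will therefore order cassettes for donor–linker–intact domain–linker–acceptor. Circular permutants change how each barrel is attached, and I cannot predict the useful angles, so I will cross five donors with five acceptors, including the native forms.

I will take full spectra of all 25 at low and high malate. A hit needs reproducible, opposite changes in the two peaks, with either sign acceptable. Brightness changes alone will not count. Then I will try three, five and seven residues in each linker independently and confirm reversibility by donor lifetime.

Before interpreting root images, I need titrations with malate, related acids and mixtures, followed by calibration in the cytosol. Support for this architecture is thin, so exposed loops away from the pocket remain my fallback.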